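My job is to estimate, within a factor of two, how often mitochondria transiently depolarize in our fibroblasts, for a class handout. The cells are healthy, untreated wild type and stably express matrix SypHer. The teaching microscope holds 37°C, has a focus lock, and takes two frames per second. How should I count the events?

Missing events between frames is the obvious worry, but a flash lasts about eight seconds and will span some sixteen frames.

Counting flashes would mean inferring an event from the response to it, which goes wrong when an intervention damages the response. OPA1 deletion or apoptotic stress can do that, leaving voltage drops with no pH flash. Labs differ on this, so with such cells I would check by recording TMRM alongside, scoring its drops and the proportion with flashes.

These cells, though, have no deletion, drug or stress. In healthy wild-type fibroblasts, around nine in ten depolarizations or more give a flash, and that shortfall sits well inside my tolerance.

Ordinary flash counting will do. I'll film SypHer at 488 nm, count each region that brightens synchronously once, and divide by the recording time to get an approximate rate per cell.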